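A cell glowing with nothing but a fluorescent tag may be dying of it. Where protein quality control is defective, even this routine control can be toxic, probably through expression stress. Express a test protein's toxicity relative to the tag, and the cell's vulnerability disappears from your figures.

Pharmacologists have their own example. They pair the kinase blocker IPA-3 with an isomer that spares the kinase, to estimate incidental killing. In certain leukaemia cells, inexplicably, the isomer is the deadlier of the two. These cases needn't share any chemistry. In both, the yardstick produces the outcome being measured.

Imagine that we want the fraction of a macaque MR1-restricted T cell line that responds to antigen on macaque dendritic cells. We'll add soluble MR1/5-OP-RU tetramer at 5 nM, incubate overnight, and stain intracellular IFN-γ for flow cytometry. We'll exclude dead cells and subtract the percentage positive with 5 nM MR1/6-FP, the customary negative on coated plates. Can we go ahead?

Notice that every tube gets something, so we couldn't tell if our comparator had become a stimulus. When that happens, true responses get written off as background. The 6-FP reagent is our tag or isomer, and the dendritic cells supply the unfamiliar cellular setting. We would count too few responders, and might abandon a perfectly good line.

We have a specific reason to check. Human dendritic cells given high concentrations of MR1/6-FP can activate a clone for which the plate-bound reagent is silent. That's one clone, with no known mechanism, and macaque cells may differ. So first add tubes containing both cell types without tetramer. Run matched dilutions of both reagents, from well under 0.1 pM to 5 nM, and look for the control lifting at the top. Go ahead at a dose where it still matches the untreated tubes and the agonist response is clear but short of saturation.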